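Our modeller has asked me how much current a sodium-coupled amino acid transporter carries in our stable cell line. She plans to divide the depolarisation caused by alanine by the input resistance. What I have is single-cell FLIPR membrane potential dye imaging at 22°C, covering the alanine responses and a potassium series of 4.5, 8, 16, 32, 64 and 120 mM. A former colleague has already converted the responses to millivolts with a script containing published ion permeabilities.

Any factor by which the millivolts are wrong passes straight into her current, so the calibration comes first. Published permeabilities in the Goldman-Hodgkin-Katz equation may squeeze the voltage axis even when the predicted resting potential looks sensible.

My first test is to multiply the script's slope of ln(F/F0) per millivolt by 25.4, with F/F0 being background-corrected brightness over baseline. This gives the size of the dye's apparent charge, z, which should be near −0.7. A size of 1 or above would point to voltages, and hence currents, that are too small.

Next I will refit the raw plateaus from 16 mM upward against ln(K/4.5), with an intercept, since Nernst behaviour is unreliable below about 10 mM. Provided the points lie on a line, its gradient is my new |z|, and alanine's effect is (25.4 mV/|z|) × ln(F/F0).

Accuracy of around 10% is possible, but only when potassium controls the potential. A gradient much under 0.6 would warn me that it may not, and that I could be handing her at least double the true current. In that case she gets no number until we have clamped and imaged some cells together, which would also test the thinly supported −0.7.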